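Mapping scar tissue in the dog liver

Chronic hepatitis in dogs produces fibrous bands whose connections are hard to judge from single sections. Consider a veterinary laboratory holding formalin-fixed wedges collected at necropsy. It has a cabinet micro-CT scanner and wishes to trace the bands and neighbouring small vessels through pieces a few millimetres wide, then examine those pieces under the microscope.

Scanning an ordinary block at default settings often disappoints. Tissue and wax differ little in density, surplus wax absorbs photons, and drift blurs fine boundaries.

The first task is therefore an optimised paraffin pilot. Take a narrow unstained core, allow hours to days for acquisition, and use both drift correction and phase retrieval. Such scans can resolve nuclei in some organs. Outcomes are inconsistent across laboratories, however, and liver can be troublesome, so compare the reconstruction with stained sections from the same core. If the required structures are visible, continue in paraffin.

Where contrast falls short, freeze-drying can reveal sinusoids, portal triads and septa by raising the density step at protein boundaries from roughly 0.45 to 1.35 g/cm³. No eosin is needed. Establish acid concentration, timings and scan settings on spare tissue, then proceed as follows.

1. Measure the formaldehyde-fixed piece, and reserve its neighbour for conventional processing.
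2. Acidify with acetic acid.
3. Wash in phosphate-buffered saline, then remove salts with ultrapure water.
4. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in equipment that tolerates ethanol.
5. Measure again, and inspect for cracks and ice damage.
6. Mount rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of the pores.
7. Scan with several voxels across a sinusoid. Voxel size is effective detector pixel size × R1/(R1 + R2), where R1 runs from source to sample and R2 from sample to detector.
8. Rehydrate, embed in paraffin and section for H&E and immunostaining. Register slides by their vessels, allowing for deformation.

The dried piece largely retains its organisation but may keep only about 30% of its volume, equivalent to two-thirds of its length. Support for the procedure is sparse and mainly qualitative, and it has not been shown to surpass well-optimised paraffin imaging. Canine morphology and each antibody must be validated against the reserved piece.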